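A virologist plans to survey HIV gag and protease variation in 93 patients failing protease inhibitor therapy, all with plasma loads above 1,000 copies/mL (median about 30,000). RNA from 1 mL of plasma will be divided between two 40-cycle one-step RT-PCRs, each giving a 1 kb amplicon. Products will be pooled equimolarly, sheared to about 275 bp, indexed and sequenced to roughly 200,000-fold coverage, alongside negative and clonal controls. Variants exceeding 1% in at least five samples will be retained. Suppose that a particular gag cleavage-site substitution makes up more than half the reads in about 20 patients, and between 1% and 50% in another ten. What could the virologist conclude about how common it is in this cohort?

My first question is how many viral genomes lie behind those reads, since 200,000-fold coverage cannot recover templates that never amplified. At the median load, each reaction receives at most 15,000 copies. If I assume roughly 10% to 30% survive extraction and reverse transcription, that leaves 1,500 to 4,500 templates, so even a 1% variant is represented about 15 to 45 times. Near 1,000 copies/mL, there may be only 50 to 150 templates, and a 1% variant could be missed or inflated severalfold.

Would that change the count of patients? Even with 50 templates, the sampling standard deviation at a true frequency of 50% is about seven percentage points. That could move a borderline patient between categories, but it would hardly turn a rare variant into the majority. The real uncertainty concerns patients with both a low load and a frequency near 1%, who should be few.

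I also wonder whether polymerase errors or stray reads from strongly positive samples could create the ten minority calls. Such background is usually well below 1% for a given substitution, and the clonal and negative controls would reveal a systematic excess. It might explain an occasional call just above the threshold, but it cannot plausibly explain the overall pattern.

I would conclude that the substitution is common in this cohort. It dominates the plasma virus in about 20 of 93 patients, or 22%, and is detectable above 1% in about 30 of 93, or 32%. The first figure is firm, while the second could shift by a few patients near the detection limit. These figures describe prevalence among these patients failing therapy, and do not by themselves show that the drugs selected the substitution.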